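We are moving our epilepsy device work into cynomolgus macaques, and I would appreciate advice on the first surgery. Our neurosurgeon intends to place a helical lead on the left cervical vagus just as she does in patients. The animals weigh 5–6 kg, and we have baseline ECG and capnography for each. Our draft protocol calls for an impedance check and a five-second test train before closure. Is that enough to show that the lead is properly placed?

I would change both the dissection and the test. In the closely related rhesus, the sympathetic trunk can lie against the vagus or share its epineurium, so the human technique may enclose both with perfectly normal impedance. Check for this in every animal.

Expose roughly 3 cm and follow the trunk under magnification, suspecting fusion if you cannot see it. Free it, carefully opening the epineurium only where shared and protecting the fascicles. Size the helix to the isolated vagus, and keep the trunk clear of contacts and anchor.

Five seconds could miss the respiratory response, which takes about 15 in rhesus. Use propofol, spontaneous breathing and 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds before and after. Increase from 0.2 mA and calculate 100 × (rate − baseline) / baseline.

The rhesus benchmark is repeatable respiratory slowing beyond 20% with little cardiac change. It is thinly supported and may not transfer, so establish your own responses. Investigate tachycardia by inspecting, reseating and retesting, but do not treat its absence as proof of selectivity.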